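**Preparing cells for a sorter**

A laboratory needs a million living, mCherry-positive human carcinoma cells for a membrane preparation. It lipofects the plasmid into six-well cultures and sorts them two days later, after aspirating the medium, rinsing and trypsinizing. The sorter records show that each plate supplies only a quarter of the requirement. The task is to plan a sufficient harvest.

Quadrupling the plates overlooks what the aspirator removed. Lipofection can drive half or more of a sensitive culture into caspase-dependent apoptosis, and detached cells never reach the sorter. Inhibiting caspases can increase both the survivors and the proportion that express.

Add the pan-caspase inhibitor Q-VD-OPh to complete medium at 100 µM, 20 minutes ahead of the complexes. A 2 mL well takes 4 µL of a 50 mM DMSO stock. The inhibitor must then remain until the 48-hour harvest, so any fresh medium needs it too.

Because support comes from small cultures of few cancer lines, first run triplicate wells with inhibitor, with matched DMSO and without transfection. Combine the medium with the trypsinized cells, add a viability dye, and calculate:

Yield = total cells × viable fraction × positive fraction among viable cells.

Use 10 or 30 µM if either performs equally well. Expect little gain where death is rare or independent of caspases. Rescued cells may remain stressed, and the treatment is unsuitable for investigating caspase-dependent processes.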